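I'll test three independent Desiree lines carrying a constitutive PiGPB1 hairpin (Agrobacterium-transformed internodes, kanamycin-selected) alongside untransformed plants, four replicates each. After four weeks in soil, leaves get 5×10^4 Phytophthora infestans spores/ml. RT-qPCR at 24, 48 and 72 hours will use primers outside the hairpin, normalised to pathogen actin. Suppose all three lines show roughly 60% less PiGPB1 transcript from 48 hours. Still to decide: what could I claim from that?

I could claim that P. infestans infecting the hairpin lines has about 60% less PiGPB1 transcript relative to actin from 48 hours, which is good evidence of partial host-induced gene silencing.

The main alternative is that these leaves simply contain less pathogen. Normalising to pathogen actin accounts for that, because reduced biomass lowers both transcripts together, as long as both remain within the quantifiable range. Primers outside the hairpin ensure that I am measuring the pathogen's own message and not RNA from the plant transgene.

Untransformed controls have not been through tissue culture, but an insertion effect or somaclonal change is unlikely to produce the same reduction in three independent lines. The hairpin is the most plausible shared cause. The delayed onset also fits the time needed for the pathogen to establish contact with host cells and take up silencing RNA, although low pathogen RNA makes the 24-hour measurement the least precise.

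I will report each line separately against the control at each time, analysing ΔCt values with plants as the replicates and giving confidence intervals for the fold changes.

The claim concerns transcript abundance. To add that the plants resist blight, I would need lesion size, pathogen biomass or sporulation data, and detecting hairpin-derived small RNAs would support the proposed mechanism. For now, the wording will be that all three lines reduce expression of the targeted pathogen gene during infection.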